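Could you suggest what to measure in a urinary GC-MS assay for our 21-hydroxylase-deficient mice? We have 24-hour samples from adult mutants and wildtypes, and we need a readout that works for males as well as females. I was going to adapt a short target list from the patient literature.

Aim for tetrahydroprogesterone with three extra hydroxyls, likely at 6, 11 and 16. Mutant mice accumulate progesterone and hydroxylate it further than human pathways predict, so an adapted list can miss it.

Compare full scans between genotypes within each sex, looking for a methyloxime-trimethylsilyl derivative with calculated ions at m/z 683, 652 and 562. Distinguish it from tetrahydrocortisol by its whole spectrum and retention index. Keep tetrahydrocorticosterone as support in females only, since even healthy males show none. Evidence is limited to one line, so validate the peak in independent genotyped animals.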